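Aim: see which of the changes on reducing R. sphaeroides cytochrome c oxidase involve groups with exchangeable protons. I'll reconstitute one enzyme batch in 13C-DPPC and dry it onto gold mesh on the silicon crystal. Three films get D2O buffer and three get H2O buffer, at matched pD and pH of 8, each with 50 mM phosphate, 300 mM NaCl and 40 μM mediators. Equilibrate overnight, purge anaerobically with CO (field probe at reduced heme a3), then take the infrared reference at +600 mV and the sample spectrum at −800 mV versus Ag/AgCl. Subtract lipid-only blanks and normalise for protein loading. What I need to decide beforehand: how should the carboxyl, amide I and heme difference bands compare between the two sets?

Expect the same overall reduced-minus-oxidised pattern in both sets, with a clear downshift of exchangeable carboxyl bands in D2O, smaller changes in amide I, and nearly unchanged heme bands.

Protonated carboxyl features at about 1730–1750 cm⁻¹, including the likely Glu286 signal, should fall by roughly 5–10 cm⁻¹. The C=O stretch is coupled to O–H bending, so converting COOH to COOD lowers its frequency. The 13C label moves the lipid ester band down by about 40 cm⁻¹, keeping this window clear.

Amide I features at about 1620–1690 cm⁻¹ should move down by zero to a few cm⁻¹, perhaps up to 10 for well-exchanged segments. This mode is mainly C=O stretching, with little N–H contribution, and much of the transmembrane backbone will remain unexchanged overnight. Overlapping positive and negative lobes may change height as they shift.

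Heme ring, vinyl and formyl modes should mostly stay within roughly 1–2 cm⁻¹, because these groups carry no readily exchangeable protons. Protonated propionates are the exception and can shift like other carboxyls.

CO does bind on reduction and leave on oxidation, so the spectra will include local changes due to ligation at heme a3. To mislead this comparison, however, it would have to bind or perturb the site differently in the two solvents. Both sets get the same purge, and −800 mV should give fully reduced, essentially CO-saturated enzyme in each. Its contribution is therefore shared, and its own stretch near 1964 cm⁻¹ is far from the bands of interest. Keep the CO step as planned.

Compare the normalised means of the three films, and assign shifts exceeding the film-to-film scatter to groups carrying, or coupled to, exchangeable protons. Look first above 1700 cm⁻¹, where the isotope effect should be clearest.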